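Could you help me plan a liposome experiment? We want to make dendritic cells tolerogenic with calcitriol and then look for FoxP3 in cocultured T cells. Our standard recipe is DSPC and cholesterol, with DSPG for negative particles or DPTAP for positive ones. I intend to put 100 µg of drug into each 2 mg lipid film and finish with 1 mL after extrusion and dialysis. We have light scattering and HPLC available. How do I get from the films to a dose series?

Change the main phospholipid before you make anything. Both of your recipes are likely to retain only about 2% of the calcitriol, whereas either one made with DOPC should retain about 60%. Tightly packed saturated DSPC chains probably exclude the drug, though that explanation is untested.

1. Replace DSPC with unsaturated DOPC, keeping the cholesterol and charged lipids. Stay with DSPC only if membrane rigidity is essential.

2. Forecast each stock in µM as 2.4 × input in µg × fraction retained / final volume in mL. You can expect about 145 µM with DOPC or 5 µM with DSPC. Assuming complete loading would give 240 µM, overstating the DSPC dose about fiftyfold.

3. Check that your top dose is practical. FoxP3 induction may need around 2.5 µM, which takes under 2% of the culture volume with DOPC but about half with DSPC. DSPC vesicles can still make dendritic cells tolerogenic, but expect a dosing ceiling near 1 µM.

4. Hydrate the films and save an aliquot of each. Extrude, dialyse overnight and save another, recording the volumes. Check size and charge as usual, remembering that they look much the same at high and low loading.

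5. Quantify calcitriol and lipid in both aliquots by reversed-phase HPLC. Percent loading is 100 × drug concentration after dialysis / drug concentration before extrusion, corrected for any volume change. Drug recovery far below lipid recovery indicates poor loading, while similar losses of both indicate lost vesicles.

6. Build each dose series from that batch's measured concentration. Include empty liposomes matched to its lipid dose, and a free calcitriol series.

The retention figures have a narrow evidence base and may shift with cholesterol content, drug-to-lipid ratio or purification, so let your assay decide. Repeat it after storage, since stable particle size does not show that the drug has stayed in.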